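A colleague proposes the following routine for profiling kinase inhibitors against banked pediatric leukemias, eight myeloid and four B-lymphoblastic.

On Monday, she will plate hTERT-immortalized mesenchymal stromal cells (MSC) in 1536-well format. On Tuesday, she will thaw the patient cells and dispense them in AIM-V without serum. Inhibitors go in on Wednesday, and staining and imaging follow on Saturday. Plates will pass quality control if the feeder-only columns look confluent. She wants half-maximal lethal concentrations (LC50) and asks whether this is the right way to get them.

The schedule is fine, but the acceptance rule looks at the wrong wells. Thawed myeloid or lymphoblastic cells in fresh serum-free medium can make the MSC detach, while the feeder-only columns remain confluent. A plate could therefore pass with its cocultures pulled into clumps, its MSC counts low, and its replicates scattered. I recommend these changes.

First, base acceptance on the cocultures. Examine them on Wednesday before dosing and on Saturday at readout, looking for holes and dense clusters of both cell types. Most screens will have intact layers and can be analyzed normally. Potencies from strongly detached ones should be distrusted.

Second, prepare conditioned medium for repeats. Take separate MSC dishes at 70% confluence, rinse with PBS, and leave them in AIM-V for three days. Harvest the medium, spin it down, and use it directly to suspend freshly thawed leukemia cells. Dispense 2 µL containing 5,000 cells onto the 4 µL in each MSC well, so that conditioned medium makes up one third of the total.

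Third, repeat any strongly detaching sample by dividing a single aliquot between this preparation and fresh medium. Use replicate wells on the same plate, give feeder-only wells matching additions, and image at 24 and 96 hours. Detachment confined to the fresh-medium cocultures shows that the change works for that sample. If neither detaches, test the remedy on other samples, because even one patient's vials can differ. Wherever both layers hold, compare survival and LC50, which should agree closely.

Fourth, distinguish the lineages. For AML, conditioned medium markedly reduces detachment, although an occasional sample still lifts the layer badly. For the B-lymphoblastic samples, it is the first remedy to try, and the paired comparison should come before adopting it.

With these changes, I would approve the screen and accept LC50 values from cocultures whose layers hold through Saturday.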